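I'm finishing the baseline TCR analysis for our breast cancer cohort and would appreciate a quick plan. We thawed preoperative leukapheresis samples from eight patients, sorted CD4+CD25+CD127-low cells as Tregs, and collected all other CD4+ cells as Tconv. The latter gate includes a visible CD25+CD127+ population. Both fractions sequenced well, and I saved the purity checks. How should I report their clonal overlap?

Keep your two gates. CD25+CD127+ cells need separate handling when they come from breast tumor tissue, where they can resemble activated Tregs and inflate apparent sharing if counted as Tconv. Leukapheresis collects circulating cells, and in blood this population is mostly conventional memory or activated T cells.

Convert clone counts to frequencies within each fraction and report one Treg–Tconv Morisita–Horn similarity per patient. Alongside it, give the summed Treg frequency of the shared clones, and use your purity checks to judge whether missorting could explain them.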